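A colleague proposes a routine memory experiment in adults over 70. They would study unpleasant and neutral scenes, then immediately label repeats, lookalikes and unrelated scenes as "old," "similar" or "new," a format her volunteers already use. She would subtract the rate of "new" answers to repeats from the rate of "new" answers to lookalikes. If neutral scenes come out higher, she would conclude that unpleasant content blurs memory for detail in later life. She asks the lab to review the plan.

Her conclusion would rest on one of two defensible scores. In young adults tested immediately on scenes, her score favors neutral pictures, while a score based on "similar" answers favors unpleasant ones, with ordinary recognition nearly equal. That reversal isn't established in older adults. If it carries over, her own data would support the opposite headline too.

The review recommends these steps:

1. Include repeats, lookalikes and unrelated scenes in both categories. A workable starting design is 2.5 seconds per study image and 26 test images of each type per category.
2. Tell everyone that "old" means identical, "similar" means resembling a studied scene, and "new" means completely new.
3. For each person and category, keep her score, P(new | lookalike) − P(new | repeat), where P is the proportion of those trials given that answer. Beside it, calculate P(similar | lookalike) − P(similar | unrelated). This addition matters most and needs no further testing.
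4. Report both, along with all response proportions and recognition, P(old | repeat) − P(old | unrelated).
5. If the rankings match, proceed. If they clash, state that the finding depends on scoring, and first try a forced choice: show each studied scene beside its own lookalike and ask which was seen, using fresh items or volunteers.
6. Before blaming unpleasantness itself, get independent arousal ratings for all images and compare the more and less arousing halves of the unpleasant set. In young adults, more arousing lookalike scenes draw more "similar" answers.

A student asks, "Can we count on that to settle it? What if the forced choice is inconclusive?"

"Calculating both scores shows whether they disagree, but it can't tell you which is right," the reviewer replies. "Forced choice removes the decision between 'similar' and 'new,' which makes it worth trying, but it isn't a proven tiebreaker. If it gives no clear answer, we publish both scores and claim no advantage for either category."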